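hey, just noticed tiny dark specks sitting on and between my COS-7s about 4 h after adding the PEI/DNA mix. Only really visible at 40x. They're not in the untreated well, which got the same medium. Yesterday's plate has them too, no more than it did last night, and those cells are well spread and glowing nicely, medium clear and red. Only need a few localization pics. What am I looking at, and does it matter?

Those are almost certainly PEI/DNA complexes that have clumped a little and settled, which is normal. They appeared within hours, only where you added the mix, and aren't multiplying. Bacteria would usually have increased obviously overnight, often turning the medium cloudy or yellow.

Go ahead and take your pictures, starting with yesterday's plate. The specks contain DNA, so they can show up as dots outside the nucleus with DAPI or Hoechst. A couple of gentle rinses with warm PBS before fixing will remove some. Choose moderately expressing cells, since the brightest can show misleading localization.

If the specks get in the way next time, change the medium after 4 to 6 hours and limit complex formation to about 15 minutes.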